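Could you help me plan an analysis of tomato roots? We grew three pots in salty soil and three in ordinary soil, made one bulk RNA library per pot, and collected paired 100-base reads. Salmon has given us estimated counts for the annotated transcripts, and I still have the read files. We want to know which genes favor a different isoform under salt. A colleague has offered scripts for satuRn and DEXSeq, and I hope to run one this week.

A quick run could mislead you in either direction. With three pots per group, satuRn may find nothing despite real switches, while DEXSeq on raw counts can give several times the stated false discovery rate. Reads that fit several isoforms add variance to the estimates, so remove that excess and use edgeR's more powerful diffSplice.

1. Install at least edgeR 4.6 and limma 3.64, and avoid the older diffSpliceDGE.
2. If you saved no resamples, rerun Salmon with `--numGibbsSamples 100`.
3. Import with `catch <- catchSalmon(paths)` and calculate `catch$counts / catch$annotation$Overdispersion`. This is the essential correction, because it restores roughly negative binomial behavior.
4. Put the divided counts and gene identifiers in a DGEList. Only then apply filterByExpr and normLibSizes.
5. Fit glmQLFit with `model.matrix(~ soil)`. If you need sample weights or random blocks, use voomLmFit, accepting slightly liberal transcript tests.
6. Call diffSplice with the gene identifiers and, for edgeR, the salt coefficient. It compares each transcript's log-fold-change with those of the gene's other transcripts.
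7. Rank with topSplice. Use t-tests for transcripts, Simes P-values for genes with one standout isoform, and F-tests for genes where several change.

If you also run your colleague's scripts, prepare separate inputs. DEXSeq should get divided counts and be trusted only at gene level. Give satuRn raw estimated counts, since division tends to push false discoveries up its ranking. Switching to DRIMSeq will not help, as it makes too many false calls with either input.

This advice rests on simulations with mouse annotation and modest biological variation, and other labs report mixed results, so verify it in your roots. Plot biological coefficient of variation against abundance before and after division. Ambiguous transcripts should rejoin the trend, and the prior degrees of freedom should rise. Histograms of t-test and F-test P-values should be flat except near zero.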